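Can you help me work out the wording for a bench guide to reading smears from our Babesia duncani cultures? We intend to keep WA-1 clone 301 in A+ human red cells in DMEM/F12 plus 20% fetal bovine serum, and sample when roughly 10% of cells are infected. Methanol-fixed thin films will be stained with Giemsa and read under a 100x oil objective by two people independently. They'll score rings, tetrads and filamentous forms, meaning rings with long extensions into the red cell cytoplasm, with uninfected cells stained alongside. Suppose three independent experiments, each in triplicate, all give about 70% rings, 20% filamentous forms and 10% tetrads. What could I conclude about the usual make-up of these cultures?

The main thing I'd weigh is whether the filamentous forms are encouraged by the medium or by growth outside a host. That is possible, and it would matter if you were describing development during natural infection. Your guide describes these cultures, though, so even forms caused entirely by culture belong in the count.

I also considered whether smearing or stain deposits could mimic extensions. They would have to account for about one parasite in five, consistently across experiments and readers. That is unlikely for extensions continuous with a parasite inside an intact cell, and your uninfected films check for deposits.

You could therefore conclude that this is the usual make-up under your sampling conditions. For the guide, I'd write: "In B. duncani WA-1 clone 301 cultures in A+ human red cells and DMEM/F12 with 20% fetal bovine serum, sampled at about 10% parasitaemia, rings predominate on Giemsa-stained thin films. Expect approximately 70% of scored forms to be rings, 20% filamentous forms (rings with long extensions into the red cell cytoplasm) and 10% tetrads. Count each tetrad once, and score filamentous forms separately from rings."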